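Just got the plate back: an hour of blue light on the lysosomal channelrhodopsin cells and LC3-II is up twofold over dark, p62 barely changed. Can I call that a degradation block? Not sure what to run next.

Not yet. LC3-II rises with either increased autophagosome formation or reduced clearance, and an hour is too short for flat p62 to distinguish them. Induction is quite plausible here: in HEK293T cells, lysosomal ChR2 inhibits mTOR and, despite conducting protons, initially acidifies lysosomes while the V-ATPase is active. Check the pH direction in your cells with pHrodo Red dextran.

1. Run dark and light, each with and without 100 nM bafilomycin, added 30 to 60 minutes beforehand. If light raises LC3-II above bafilomycin alone, formation has increased. If it adds nothing, that supports a block, provided a higher dose confirms bafilomycin is saturating.
2. Include illuminated cells without the channel, since blue light itself can trigger autophagy.
3. Follow p62 at four and eight hours, and blot phospho-S6K for mTORC1 inhibition, with 250 nM Torin 1 as a positive control.

If the result is ambiguous, use DQ-BSA to test proteolysis directly, loading and chasing it before you illuminate.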